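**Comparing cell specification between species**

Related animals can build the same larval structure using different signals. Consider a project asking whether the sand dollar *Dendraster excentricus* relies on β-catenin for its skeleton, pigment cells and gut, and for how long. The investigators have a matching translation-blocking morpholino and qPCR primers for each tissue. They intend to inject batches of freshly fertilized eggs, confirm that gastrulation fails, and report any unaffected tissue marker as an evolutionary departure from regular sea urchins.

Even freshly fertilized eggs have had time to make β-catenin, and the morpholino will spare it. This alone could mimic an evolutionary change. Skeletogenic genes in *Paracentrotus lividus* depend on β-catenin, yet only about 20 minutes of translation lifts them to roughly control qPCR levels. Other mesoderm needs around six hours and endoderm around eight, so a delayed block still animalizes the embryo and prevents gastrulation.

The essential step is to deliver the morpholino before sperm. Split one female's eggs into an untreated group, a group injected unfertilized, and a group injected at a recorded time after fertilization. Base claims of independence on the group injected unfertilized.

Next, measure duration. Inject eggs with morpholino masked by a complementary photocleavable strand, and expose separate dishes to 365 nm light before insemination, some minutes after it, and periodically through blastula stages. Exposure before insemination must reproduce the unmasked morpholino's phenotype and shut off a target-site reporter. Irradiate uninjected embryos to detect light damage, and leave some injected embryos unirradiated, allowing that a minority may gastrulate late.

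Then harvest at late blastula and again at mesenchyme blastula, staging by the controls, to distinguish switching on from staying on. Assay skeletogenic markers such as *alx1* together with *gcm* and *foxA*. The latter two should fall below half of control after a block at 20 minutes if the reagent works and their regulation is conserved. Finally, use in situ hybridization to look for missing, patchy or uningressed skeletogenic cells, which bulk RNA can hide.

A marker that disappears only with the earliest block is dependent. The earliest exposure leaving it normal caps the synthesis time it needs, although the protein may act for longer.

Treat the *Paracentrotus* times as starting guesses. They have little replication, overlook changes under twofold, and need recalibrating for the sand dollar and its culture temperature.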